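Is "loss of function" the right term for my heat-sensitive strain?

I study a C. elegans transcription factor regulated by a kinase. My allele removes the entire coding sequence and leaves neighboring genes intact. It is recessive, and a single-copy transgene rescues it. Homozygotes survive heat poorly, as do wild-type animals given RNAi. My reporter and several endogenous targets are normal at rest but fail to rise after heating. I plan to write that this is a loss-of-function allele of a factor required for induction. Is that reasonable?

**Best answer:** Yes, use that wording, and you can also call the allele a null.

Recessiveness, rescue and similar survival after RNAi can mislead when an allele still makes an altered protein. For example, a missense change can leave a signal-dependent factor permanently repressing its targets. One would then knock down the gene in the mutant to see whether expression returns.

Your allele lacks the whole coding sequence, so there is no altered protein to do any repressing and nothing for that knockdown to remove. The ordinary interpretation holds. Rescue ties the defect to the missing gene, and RNAi provides independent support. You have also measured endogenous targets before and after heating, which is the comparison needed to show a positive role in induction.

Keep the claim as you have phrased it. Normal resting expression does not tell you whether the wild-type factor would repress if kinase signaling were absent. That separate question would call for a double mutant with the kinase null, but your present conclusion does not depend on it.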